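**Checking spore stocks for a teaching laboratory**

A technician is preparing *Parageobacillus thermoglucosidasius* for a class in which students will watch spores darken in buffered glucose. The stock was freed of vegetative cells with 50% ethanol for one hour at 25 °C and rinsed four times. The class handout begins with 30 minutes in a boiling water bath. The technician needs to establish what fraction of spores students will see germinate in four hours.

Omit the boiling step for this stock. Ethanol and heat are alternative ways to activate *Parageobacillus* and *Geobacillus* spores, so the cleanup has already done that job. Following it with 30 minutes at 100 °C can reduce germination in sugar to 5% or less, despite thorough rinsing. Place the rinsed spores directly in buffered 100 mM glucose at 55 °C, and reserve boiling for stocks cleaned with water alone. Because few strains have been examined, confirm the choice before class by counting boiled and unboiled portions at zero and four hours.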